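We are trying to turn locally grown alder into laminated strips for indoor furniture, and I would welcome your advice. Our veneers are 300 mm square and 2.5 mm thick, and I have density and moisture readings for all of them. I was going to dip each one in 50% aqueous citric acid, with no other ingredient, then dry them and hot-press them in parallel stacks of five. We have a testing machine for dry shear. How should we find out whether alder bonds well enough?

Dipping wets both sides of every sheet, so all four joints would have acid facing acid. In poplar, that arrangement can cause gross separation of the plies, whereas a treated face bonds well to a bare one. You could end up rejecting alder for a fault in the preparation. The acid works by esterifying the wood's own polymers, which need to meet closely across the joint.

Make single-face spraying your baseline. The settings below are unoptimised ones for poplar, so alder needs a trial of its own.

1. Pick your smoothest, least dense sheets, and distribute them evenly among the panels.
2. For each baseline panel, number the plies from the bottom and spray only the tops of the first four. At 134 g/m², a 0.09 m² face takes 12.1 g of solution. Keep all other surfaces clean.
3. Prepare two comparison sets, one with about 6.0 g on each mating face and another with 12.1 g on each. Make several panels of all three kinds.
4. Mark every coated face, and dry everything at 60 °C for six hours.
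5. Assemble in numerical order with the grain parallel, checking that each baseline joint contains exactly one marked face.
6. Use the same 180 °C cycle throughout. Begin with 1.5 MPa for 5 minutes, rise to 3.0 MPa for 10, return to 1.5 MPa for 2.5 and finish at 0.5 MPa for 2.5.
7. Record any gaps along the sawn edges, and judge dry shear against a minimum of 1 N/mm². Count panels that fall apart as failures.

The comparison is worthwhile because support for avoiding two coats is only qualitative, and explanations such as extra steam or poorer contact are untested. If only the fully doubled panels fail, quantity is the likely cause. If the split dose fails too while the baseline holds, placement is implicated. None of these results will establish wet strength.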